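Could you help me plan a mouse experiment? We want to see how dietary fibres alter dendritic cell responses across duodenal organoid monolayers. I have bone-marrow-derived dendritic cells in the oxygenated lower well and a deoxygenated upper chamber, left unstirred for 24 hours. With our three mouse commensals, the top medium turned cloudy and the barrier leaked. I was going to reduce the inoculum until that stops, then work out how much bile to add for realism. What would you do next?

Keep your intended inoculum and bring the bile in now. Commensals alone can overrun a static chamber, and bile alone can kill hypoxic epithelium, yet together they can leave it healthy. If you make each harmless separately, you may never try the combination that works.

1. Build the pilot with dendritic cells and your final oxygen conditions.
2. Use conjugated bile salts at 0, 2, 4 and 8 mM, with phosphatidylcholine at 0, 0.5, 1 and 2 mM respectively. Run replicates of each with and without bacteria. Add sterile 0 and 4 mM wells in air to see how much injury depends on hypoxia.
3. After 24 hours, stain for live and dead cells, since even actin staining can make a dead layer look sound. Measure Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration).
4. Assay basal TNF-α and IL-10, and quantify each strain by viability qPCR. Confirm that any damaged co-culture was actually inoculated.
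5. Set pass margins from the variation among hypoxic wells with neither bile nor bacteria. Apply them to wells containing both. This matters most: wells with just one component help explain the outcome, but they have no veto.
6. Pick the passing dose closest to the fasting level, starting from about 4 mM and checking that figure for mice. Resist trimming it without a test, because overgrowth may return. Bile-sensitive strains will probably decline, which matters only if your fibre question needs them.
7. Confirm the result for each organoid line and consortium.

Don't count on protection at around 12 mM. If you need higher doses, try building thicker mucus by air–liquid interface culture with vasoactive intestinal peptide, then titrate again, because mucus alters bacterial growth.

The evidence is thin and the mechanism unknown, so your pilot is the real test in mice. Recheck once fibre is added, and also if you introduce flow, longer incubations or strongly deconjugating strains.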